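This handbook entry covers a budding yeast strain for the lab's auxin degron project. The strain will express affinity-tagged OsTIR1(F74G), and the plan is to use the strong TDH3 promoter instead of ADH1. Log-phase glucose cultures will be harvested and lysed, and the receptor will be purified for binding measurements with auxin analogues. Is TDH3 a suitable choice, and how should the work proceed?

1. Confirm what the strain is for. Promoter strength is a concern when depleting abundant tagged proteins in living yeast. ADH1 already provides enough receptor for that job, and TDH3 can increase loss before auxin and leave a larger fraction of some targets. Here the receptor itself is the product, so there is no knockdown or untreated target level to protect.

2. Clone it under TDH3 as planned. This promoter is highly active in glucose, and more expression generally provides more material for purification.

3. Check a small lysate by blotting for the affinity tag. You need soluble, full-length receptor before committing to a large culture.

4. Harvest in log phase and lyse in the cold with protease inhibitors, which limits breakdown during extraction.

5. Purify the receptor and measure its concentration. Binding assays depend on how much active protein you put in the tube, and you set that amount after purification.

6. Label the stock as a production strain so that its purpose is clear, and scale up with TDH3.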